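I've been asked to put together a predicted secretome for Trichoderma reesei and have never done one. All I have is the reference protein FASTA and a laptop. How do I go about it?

You can do this on web servers by finding proteins with signal peptides, then removing those that stay in the cell or membrane.

Strip any asterisks from your FASTA and submit it in batches to SignalP 6, choosing Eukarya and fast mode. Run the positives through DeepTMHMM and discard those with helices beyond the signal peptide. Remove proteins with C-terminal ER retention signals using ScanProsite, and list GPI-anchored proteins separately using NetGPI. DeepLoc 2 helps with borderline cases.

Expect several hundred proteins from roughly 9,000 to 10,000. Check that the cellulases Cel7A, Cel6A and Cel7B survive, then annotate the list with dbCAN and InterProScan. Record the versions and counts at each step, and note that this misses unconventional secretion and genes with misannotated starts.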